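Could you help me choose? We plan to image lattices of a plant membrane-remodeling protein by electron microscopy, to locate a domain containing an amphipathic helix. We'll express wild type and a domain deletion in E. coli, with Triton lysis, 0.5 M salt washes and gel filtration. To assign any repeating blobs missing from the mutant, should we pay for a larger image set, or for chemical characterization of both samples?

Your assignment would rest on a blob's appearance, with nothing to say what it contains. Under those conditions, other material of similar form gets counted as the thing you want. Microbiologists meet this when virus-burst cultures form clumps that software scores as biofilm, even in strains unable to make biofilm matrix.

Your helix could collect lipid from the expression host, and present it at every lattice repeat. Averaging more images could then reinforce that density, and you would draw the domain too large or in the wrong place. I can't say that your protein does this, but septins appear to keep E. coli lipid despite detergent lysis, high salt and two affinity columns, in clusters that look like domains.

Choose the chemistry, because a blob missing from the mutant could be either the domain or its cargo. Extract both samples and a buffer blank with chloroform and methanol. Ask for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and residual Triton by mass spectrometry. If lipid is found, try washing immobilized protein with CHAPS, dialyze, and recheck lipid content and assembly. Then reimage, looking for blobs that disappear from intact protein and come back when you add lipid.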